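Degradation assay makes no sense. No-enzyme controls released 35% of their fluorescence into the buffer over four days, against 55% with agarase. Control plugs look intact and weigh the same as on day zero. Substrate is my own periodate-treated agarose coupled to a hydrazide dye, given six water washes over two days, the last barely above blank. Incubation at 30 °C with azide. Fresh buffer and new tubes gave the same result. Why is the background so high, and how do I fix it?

Most likely dye that never coupled is leaching out. Periodate activates only agarose's chain ends, so bound dye is scarce, and much of the signal can remain unbound after days of water washing. It leaves slowly, so a clean final wash doesn't exclude it.

The next candidate is hydrolysis. Hydrazides and aldehydes form hydrazones, which are reversible unless reduced. Acidic pH speeds release, and amines such as Tris can contribute. The third is loss of short labeled chains, since oxidized polysaccharides can fragment, especially at alkaline pH. Wet weight would barely register this because the plug is nearly all water.

To distinguish them, spin some control supernatant through a 3 kDa filter, alongside free dye to check for membrane binding. Retained fluorescence means labeled chains. Fluorescence that passes through means free dye or very small fragments. Then bleach a 10 µm spot in a fresh gel by confocal and follow it for ten minutes. Recovery means dye is already mobile, whereas mobility appearing only after incubation suggests hydrolysis.

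I'd first reduce your existing batch with about 50 mM sodium cyanoborohydride at pH 6 overnight at room temperature. Wash out the azide first, work in a hood, and keep the cyanide-containing waste away from acid.

Then rinse with water and acetone, and dissolve in DMSO, 20 mL per 150 mg dry agarose, to free retained dye. Precipitate with acetone, soak overnight in 200 mL acetone, rinse with water then acetone, and air-dry. Your dye may behave differently, so recast and confirm that a bleached spot stays dark. Wash plugs in assay buffer at 30 °C to clear loose chains. If chains keep leaching, use less periodate and keep the pH at 6 to 7.

Before repeating the experiment, run a four-day control, aiming for under about 5% release, with a fully melted and digested plug defining 100%. If it still leaks, switch to DTAF-labeled agarose or measure reducing sugars from unlabeled plugs.

Your extra 20 percentage points probably reflect real digestion, but I wouldn't derive a rate from them. More enzyme over a few hours should separate signal from leakage much better.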